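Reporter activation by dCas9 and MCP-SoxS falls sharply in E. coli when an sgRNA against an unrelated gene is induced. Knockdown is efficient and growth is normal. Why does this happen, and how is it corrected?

The likeliest cause is competition for dCas9. A plain sgRNA appears to capture the limited pool of protein better than the MS2 scaffold RNA that recruits SoxS, so it can displace the activator whatever its target. Repression can stay efficient with little complex, whereas activation is often more sensitive.

To confirm it, induce a non-targeting sgRNA at the same level, and separately add inducer to a strain with no second guide. If the non-targeting guide also lowers activation, competition is the answer. If inducer alone does, look for crosstalk with the promoters driving your components. If only the original guide does, try another spacer to separate off-target binding from a real effect of the knockdown.

Correct competition by putting the repressing spacer on the same MS2 scaffold as the activating guide, so that they compete evenly. Bound downstream of the promoter, it still represses despite recruiting SoxS. Supply enough MCP-SoxS for both guides, watching for higher background. Scaffold mismatch does not matter in every setup, so repeat the non-targeting test with the new scaffold and recheck knockdown.

Matched guides can still saturate dCas9, so titrate the inducer to the least that still gives adequate knockdown. Next, express more activating guide or raise dCas9 about two- to threefold, though this may only partly help, and watch growth because excess dCas9 is toxic.

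If no setting supports both functions, move repression to an orthogonal protein such as dCas12a, or use feedback-regulated dCas9 expression. In later comparisons, give control strains a non-targeting guide on the same scaffold so that all carry the same guide load.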